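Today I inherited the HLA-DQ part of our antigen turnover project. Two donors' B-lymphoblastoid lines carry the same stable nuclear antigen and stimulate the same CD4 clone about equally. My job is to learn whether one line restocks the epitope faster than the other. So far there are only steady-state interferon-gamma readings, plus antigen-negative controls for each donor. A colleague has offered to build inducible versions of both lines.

New constructs would mostly tell me how slowly antigen builds up, a delay potentially lasting days. The existing lines will do, because even DQ recognition can be acid-stripped from living cells. The treatment I want is pH 3.1 citrate/phosphate, ice-cold, for a full 20 minutes. After neutralising and washing, I'll return both lines to culture and compare successive fixed samples with their untreated partners, subtracting background. Evidence for DQ is thin, so each line must show initial loss of recognition, survive, and still present added peptide before I compare recovery.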